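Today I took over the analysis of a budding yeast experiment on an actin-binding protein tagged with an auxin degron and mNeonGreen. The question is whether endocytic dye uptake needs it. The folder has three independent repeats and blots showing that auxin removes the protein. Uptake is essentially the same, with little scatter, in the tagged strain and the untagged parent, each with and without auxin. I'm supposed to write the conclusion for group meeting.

A flat result from a fluorescent degron would worry me if the vehicle cells were already below the parent. The fusion could then have spoiled uptake before auxin had a chance to, and I'd rebuild with a minimal degron and HA. Here the tagged cells match the parent in this exact assay, so that explanation is out. I'll keep the strain, calculate 1 − (auxin/vehicle) for each repeat, and report with its uncertainty that depletion has no detectable effect on dye uptake under these conditions.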